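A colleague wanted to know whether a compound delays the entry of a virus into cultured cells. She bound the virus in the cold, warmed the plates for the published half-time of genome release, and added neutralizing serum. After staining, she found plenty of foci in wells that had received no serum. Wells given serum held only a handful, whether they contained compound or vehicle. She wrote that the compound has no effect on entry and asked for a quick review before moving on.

Sparse counts in both groups can arise when serum is added while most of the control virus can still be neutralized. There is then little signal for an inhibitor to reduce, so these plates cannot support her conclusion.

Her interval seemed safe because uptake precedes uncoating. However, escape time depends on the stopping reagent as well as the virus and cells. Human astrovirus 1 reaches half-maximal genome release in roughly three quarters of an hour, yet half-escape can take about one hour with a monoclonal and two with serum. Other viruses escape within minutes, so no general correction applies.

She should run vehicle alone, adding her serum at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, with its dilution, exposure time and temperature fixed. Time zero should give almost no foci. At each time she should divide foci with serum by foci without it, extend the series if counts are still rising, and interpolate where the ratio reaches 0.5. She can then retest at that time, normalizing each treatment to its own serum-free wells.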